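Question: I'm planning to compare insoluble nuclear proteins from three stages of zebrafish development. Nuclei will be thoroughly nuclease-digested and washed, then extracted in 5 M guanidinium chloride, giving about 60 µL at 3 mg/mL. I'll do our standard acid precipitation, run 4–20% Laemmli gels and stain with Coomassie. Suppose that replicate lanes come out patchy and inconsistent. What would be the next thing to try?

Best answer: Many people would blame viscous DNA, but your digestion and washes should have dealt with that.

I'd question the assumption that a troublesome solvent has to be removed beforehand. When a solvent precipitates one of the assay's reagents, it is easy to imagine the whole sample trapped in the solid. Enough may stay mobile, however, that you can deal with the obstruction after the separation has begun.

In your case, guanidinium brings down dodecyl sulfate. The likely reason that lanes survive is that SDS-coated protein enters the gel early and leaves the deposit behind. If you rule this route out, you could use up your embryos refining a cleanup you don't need.

At about 3 M guanidinium, you can get resolved Coomassie bands directly. Whether recovery beats precipitation is unknown, but there is no pellet to lose.

Add 40 µL of water to each 60 µL extract, so that every sample is at 3 M. Mix 20 µL with 5 µL of 5× Laemmli buffer, boil and load without delay. Run at 80 V until two things have happened: precipitate has appeared in the wells, and the dye front has entered the stacking gel. Only then turn off the supply, flush the wells, replace the gel compartment's buffer and carry on. If lanes are faint, check the protein input and flush slightly later.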